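Southern blotting is meant to confirm that an engineered mouse gene has replaced the normal one. Yet blots and sequencing can both overlook a normal copy retained by duplication, because the other chromosome supplies normal signal anyway. Checks with a common blind spot agree, and it takes a different measurement, copy counting, to reveal the error.

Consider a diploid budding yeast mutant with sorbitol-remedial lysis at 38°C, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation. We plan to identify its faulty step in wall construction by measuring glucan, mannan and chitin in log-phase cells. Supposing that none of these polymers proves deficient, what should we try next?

The three phenotypes correspond to the mouse checks: none can separate a weak wall from one under excessive load. In yeast, retained glycerol raises turgor and produces all three while the wall is apparently fortified. Hunting for subtler structural faults could therefore mean pursuing a defect that does not exist.

Measure the wall and the source of pressure separately. Follow lysis in water with 150 µg/ml Zymolyase 20T, including wild-type and no-enzyme controls, and assay intracellular glycerol. Unlike a copy count, digestion is not decisive, because defective walls can remodel and resist it. So also delete both copies of GPD1 and GPD2, blocking glycerol synthesis. If slow digestion and high glycerol accompany suppression of the phenotypes, redirect the project towards glycerol homeostasis.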